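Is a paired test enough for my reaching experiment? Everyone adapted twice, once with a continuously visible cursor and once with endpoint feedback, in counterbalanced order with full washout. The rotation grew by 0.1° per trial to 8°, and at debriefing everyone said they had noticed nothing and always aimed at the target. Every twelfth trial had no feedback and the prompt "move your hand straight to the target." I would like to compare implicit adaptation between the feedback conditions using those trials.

Yes, a paired comparison suits this design. For each person and condition, subtract baseline hand angle from the mean probe angle in a window chosen beforehand. Run a two-sided paired test and report the mean difference with its confidence interval.

The time to worry about prompted probes is when one condition involves much more deliberate aiming than the other. That typically happens when people recognize a large, abrupt rotation and immediately reuse their old solution. If they only partly set it aside when prompted, the probe difference includes that fraction of the aiming difference.

Your rotation was small and gradual, and people aimed at the target in both conditions. There was therefore no aiming difference to contaminate the probes, and the prompt merely asked for what they were already doing. You can read those trials as implicit adaptation without adding aim reports or a clamped cursor.

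Counterbalancing also spreads any general effect of going second, including that of washout feedback, across both conditions. Inspect order as you would in any crossover, and write it up.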